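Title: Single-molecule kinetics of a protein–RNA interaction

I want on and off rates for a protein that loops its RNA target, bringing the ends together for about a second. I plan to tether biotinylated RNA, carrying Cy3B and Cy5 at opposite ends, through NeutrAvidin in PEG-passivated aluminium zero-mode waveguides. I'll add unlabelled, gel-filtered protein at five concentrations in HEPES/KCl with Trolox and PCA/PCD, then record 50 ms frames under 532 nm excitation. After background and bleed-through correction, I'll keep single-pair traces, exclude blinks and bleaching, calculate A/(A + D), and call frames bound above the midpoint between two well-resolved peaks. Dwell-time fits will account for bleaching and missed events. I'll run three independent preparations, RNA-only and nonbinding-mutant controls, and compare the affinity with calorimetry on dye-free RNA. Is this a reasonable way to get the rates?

Aluminium waveguides change excitation, quenching and emission differently for Cy3B and Cy5, and these effects depend on where a molecule sits. Consequently, A/(A + D) is not a true transfer efficiency, and the distortions will not divide out. That would matter for distances, but rates require only that each frame be assigned to the correct state. Two well-resolved peaks indicate that variation between waveguides is small enough for a midpoint threshold to do this.

Timing also looks adequate. A one-second bound state spans about twenty frames, and roughly five percent of exponentially distributed events would be shorter than one frame. The planned correction can handle that loss, along with truncation by bleaching. Cy5 blinking could imitate dissociation, but Trolox suppresses it and blinks are excluded. Residual blinks would tend to appear as short gaps whose duration does not depend on protein concentration.

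A more basic concern is that the signal reports looping, which need not coincide with binding. The titration tests this, because simple binding predicts an entry rate proportional to concentration and a constant exit rate. Repeated looping during one residence would give a concentration-independent component, while slow looping would cause saturation. The RNA-only and mutant controls address spontaneous closure and nonspecific effects.

The tethered, labelled RNA also differs from the free RNA used in calorimetry, and dyes, confinement or protein adsorption could shift the rates. PEG limits adsorption, gel filtration removes aggregates, and the calorimetry is informative precisely because it lacks the dyes and surface. Matching affinities cannot exclude equal changes in both rates, but nothing here suggests that coincidence, and diffusion through a waveguide is far faster than a one-second dwell.

This is a reasonable way to obtain the rates, and it should go ahead as planned. Confidence is fairly high, because the optical distortions leave dwell times essentially intact and the more plausible kinetic artefacts should be exposed by the existing titration and controls.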